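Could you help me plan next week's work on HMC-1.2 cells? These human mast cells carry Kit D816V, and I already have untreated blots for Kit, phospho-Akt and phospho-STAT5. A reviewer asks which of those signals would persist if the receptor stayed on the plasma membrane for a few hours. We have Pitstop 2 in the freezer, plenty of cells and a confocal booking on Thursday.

You will need filipin as well. When Pitstop 2 shuts clathrin-coated pits, mutant Kit seems to switch to raft-dependent entry, gains ubiquitin and is broken down within about three hours. Your reviewer could then attribute any weaker signal to missing receptor.

1. Dissolve both compounds in DMSO. Make the filipin that day and wrap the tube in foil.
2. Divide the culture among vehicle, Pitstop 2, filipin and the combination, with matched solvent and enough cells for microscopy and lysis.
3. Use Pitstop 2 at 50 µM and filipin at 1 µg/mL. The combination must receive both at the start and keep them throughout three hours at 37 °C.
4. Fix half of each sample for 20 minutes in 4% paraformaldehyde. Permeabilise, then stain Kit and transferrin receptor.
5. Lyse the remainder and probe for both receptors and PI3K p85. Run the gel far enough to separate mature Kit, near 160 kDa, from the immature form, near 145 kDa.
6. Calculate mature Kit over p85, relative to vehicle. This is the deciding measurement. It should drop with Pitstop 2, hold steady with filipin and recover with the pair. Claim retention only if that recovery accompanies Kit staining around the cell edge.
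7. Express phospho-Akt and phospho-STAT5 against their total proteins, consulting the filipin sample for effects of disturbing cholesterol. Akt is predicted to weaken because Kit activates it from endolysosomes. STAT5, activated from the endoplasmic reticulum, should persist. Neither outcome is established.

Treat Thursday as a pilot. Support for the rescue is limited to qualitative work in mouse cells, and other groups' experience is mixed, so step 6 must succeed in HMC-1.2 before you answer the reviewer. If the band stays faint, titrate filipin while checking that membranes remain intact, and consider whether serum is binding the drugs.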